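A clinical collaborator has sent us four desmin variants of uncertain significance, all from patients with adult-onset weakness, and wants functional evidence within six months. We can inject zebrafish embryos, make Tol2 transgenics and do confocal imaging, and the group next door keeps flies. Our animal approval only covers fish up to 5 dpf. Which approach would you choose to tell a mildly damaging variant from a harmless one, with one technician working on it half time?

I'd use mosaic Tol2 expression of human desmin in zebrafish muscle, scored in injected larvae at 3 to 4 dpf. It fits your approval and staffing, and suits desmin variants, which mostly act dominantly. Stable lines need wider approval and most of your six months, while flies lack a native desmin network.

- Spend two months building wild type, the four variants, two benign controls and two pathogenic ones, such as R350P and a milder tail variant. Ordering them synthesized saves technician time.
- Use a muscle promoter such as unc503 to drive a fluorescent reporter, a 2A peptide and desmin, since bulky tags disturb assembly. Inject about 25 pg each of plasmid and transposase mRNA, and stain with a human-specific antibody.
- Test the controls in month three. If the mild pathogenic variant doesn't separate from benign ones, the assay can't answer your question.
- Score aggregates and Z-disc localization blind in about ten fibers per fish, with 15 to 20 fish per construct across three clutches. Compare fibers of similar reporter brightness, because excess wild-type desmin also aggregates, and analyze by fish.

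If separation is poor, add a methylcellulose swimming challenge, or switch to transfecting intermediate-filament-free SW13 cells, with and without wild-type desmin. Tell your collaborator now that an abnormal result supports pathogenicity, but normal larvae cannot clear an adult-onset variant.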